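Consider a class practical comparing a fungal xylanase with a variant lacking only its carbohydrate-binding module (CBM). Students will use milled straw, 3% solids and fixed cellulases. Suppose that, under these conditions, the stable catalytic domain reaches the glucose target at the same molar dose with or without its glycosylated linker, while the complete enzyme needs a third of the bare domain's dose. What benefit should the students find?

The variant retains a connector whose cargo is gone. Such remnants can drag down the remaining activity, so that a deletion exaggerates the worth of the missing part. With glycosylated linkers this sometimes happens on biomass, although results are mixed and each enzyme and substrate needs its own check.

For that distortion to arise, the domain with its linker must require more enzyme than the domain alone. Here the doses are equal under the very conditions that the class will use, which is exactly what such a check asks.

The measured ratio is the net benefit multiplied by the linker's effect, or three times one. Students should therefore find about a threefold benefit. Have them titrate the two proteins as planned, interpolate the molar doses at the glucose target, and divide the variant's dose by the complete enzyme's.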